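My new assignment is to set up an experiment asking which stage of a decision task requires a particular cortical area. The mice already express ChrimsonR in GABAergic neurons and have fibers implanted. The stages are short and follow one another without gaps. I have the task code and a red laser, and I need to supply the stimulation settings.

First I must find the slowest train that still shuts the area down. I will record spikes in awake mice with matched expression, trying 10 Hz (2 ms, 2 mW), then 5, 20 and 40 Hz. That starting point is only lightly tested. Spikes returning between pulses mean I should speed up, while prolonged silence afterward means I should slow down. I cannot derive the spacing from channel or synaptic decay, because the network may recover far later. Excess pulses could silence the next stage too, and I would blame the wrong one.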